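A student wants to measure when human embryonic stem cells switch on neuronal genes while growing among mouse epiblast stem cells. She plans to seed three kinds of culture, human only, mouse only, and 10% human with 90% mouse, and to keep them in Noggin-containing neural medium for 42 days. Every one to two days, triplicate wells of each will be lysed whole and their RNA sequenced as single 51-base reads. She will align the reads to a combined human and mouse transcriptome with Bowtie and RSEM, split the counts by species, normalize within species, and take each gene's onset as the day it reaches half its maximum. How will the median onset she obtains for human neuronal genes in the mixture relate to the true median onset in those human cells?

The main thing to weigh is whether mouse reads could pass as human. Mouse cells are nine times as abundant and differentiate sooner, so leakage would give human neuronal genes a falsely early rise. To move a half-maximum crossing substantially, though, it must be a sizeable fraction of the human peak. At equal expression per cell, reaching half that peak would take roughly 5% of the mouse orthologue's reads.

That is plausible for a few exceptionally conserved genes, but unlikely for most. Coding sequences are roughly 85% identical, giving about seven differences per 51-base read, and untranslated regions usually diverge more. With both species in the reference, mouse reads find their better match, and RSEM apportions ambiguous reads using the distinguishing ones. A few affected genes will barely move a median, and her mouse-only wells will identify them.

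Mouse overgrowth could also thin the human reads. Normalizing within species removes the changing proportion, leaving extra noise mainly in weakly expressed genes.

Her median should therefore be close to the true median onset in those human cells, within roughly the one-to-two-day sampling interval. A clearly earlier onset than in human-only wells would reflect earlier expression in the human population.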